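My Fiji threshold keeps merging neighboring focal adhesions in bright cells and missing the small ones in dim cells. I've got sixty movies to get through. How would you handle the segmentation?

I'd normalize each cell's brightness, detect adhesions by local contrast, and split touching ones in a separate step.

Convert to 32-bit, subtract background with a rolling ball of about 2 to 3 µm radius (Fiji asks for pixels), and correct bleaching if needed. Divide each cell by its own bright reference, such as the 99th percentile within its outline in the first frame. Then apply a difference of Gaussians, starting with sigmas of 0.1 and 0.5 µm. One threshold should now suit most cells, provided it stays above the noise in the dimmest.

For remaining mergers, use Find Maxima with Segmented Particles output and combine that with your mask using AND. Raise the prominence if single adhesions fragment. Avoid ordinary binary Watershed, which tends to chop up long adhesions. Run Analyze Particles with a minimum area around 0.1 to 0.2 µm², and measure intensities on unnormalized, background-subtracted images.

Tune on about five movies spanning your conditions and brightness range, checking early and late frames. Then freeze the settings, record a macro and batch all sixty, saving outline overlays for review.

If that still fails, train an ilastik pixel classifier on bright and dim cells, deliberately labeling the gaps between adhesions as background. If you also need tracking and turnover rates, try the Focal Adhesion Analysis Server.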